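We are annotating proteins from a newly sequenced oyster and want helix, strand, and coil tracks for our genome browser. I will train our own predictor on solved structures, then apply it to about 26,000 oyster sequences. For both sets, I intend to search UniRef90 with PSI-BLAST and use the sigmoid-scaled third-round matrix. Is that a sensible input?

Use the matrices from rounds 1 and 2 side by side, as 40 raw log-odds per residue plus the one-hot sequence, for both training and annotation. Obtain them with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and `-out_ascii_pssm`. Deeper searching pulls in remote family members that may fold differently in places, so a third-round matrix can describe your oyster protein less faithfully. Omitting the sigmoid matters less. Findings differ among labs, so confirm the gain over your planned input on held-out solved chains, with several seeds, before processing the proteome.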